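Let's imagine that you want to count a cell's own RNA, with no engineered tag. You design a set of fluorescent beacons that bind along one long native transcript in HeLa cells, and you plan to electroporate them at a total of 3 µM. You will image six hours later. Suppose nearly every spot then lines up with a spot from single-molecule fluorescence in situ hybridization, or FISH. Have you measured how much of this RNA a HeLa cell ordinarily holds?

You have measured what a probe-loaded cell holds. FISH sees that same cell, so it will happily confirm an altered number.

Why worry? In HT1080 cells carrying a GFP reporter with 96 binding sites, electroporated ratiometric beacons at 1.6–4.8 µM increase reporter mRNA and protein at 24 hours. A similar reporter in Chinese hamster ovary cells doesn't respond that way. Neither tells us how your native transcript will behave, but if it follows the first, you could mistake raised expression for normal.

So ask two questions. Can I see the RNA? Try 0.05–4.8 µM, fix at five hours, match beacon spots to coding-region FISH in three dimensions, and take the lowest dose where matching levels off.

Then, have I changed the RNA? Give triplicate samples the same electrical pulse with no probe, your chosen dose or 4.8 µM. Run quantitative RT-PCR at six and 24 hours.

If your dose matches the no-probe cells, use it. If it raises the RNA, go lower and ask both questions again. And if no dose satisfies both, leave the beacons out and count by FISH.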